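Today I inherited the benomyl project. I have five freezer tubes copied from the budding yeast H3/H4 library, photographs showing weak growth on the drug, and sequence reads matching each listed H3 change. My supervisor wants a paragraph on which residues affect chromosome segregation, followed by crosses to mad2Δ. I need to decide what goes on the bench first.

What do those photographs establish? They show only that these five stocks are sensitive. If a tube holds a diploid or a second mutation, spotting it again will faithfully repeat the effect. Successful mating won't reassure me either. A diploidized stock would mate, form a triploid and leave me blaming mad2Δ for dead spores.

So flow cytometry for DNA content comes first, with known haploid and diploid cultures in the same run.

Passing that test won't exclude other mutations, and I see no record of reconstruction, so rebuilding is the main job. I need a haploid with one H3-H4 locus swapped for a different marker and the other untouched. I'll transform in each cassette, select it, check that the resident marker is gone, and do flanking PCR and sequencing. Then I'll cross in the other locus deletion. The wild-type cassette gets identical handling.

I'll keep three independent isolates each, recheck ploidy, freeze early, and spot with and without benomyl. Some could lose their sensitivity and others could be sicker. My paragraph will say "the library strain is sensitive" until the defect returns and segregates with its allele.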